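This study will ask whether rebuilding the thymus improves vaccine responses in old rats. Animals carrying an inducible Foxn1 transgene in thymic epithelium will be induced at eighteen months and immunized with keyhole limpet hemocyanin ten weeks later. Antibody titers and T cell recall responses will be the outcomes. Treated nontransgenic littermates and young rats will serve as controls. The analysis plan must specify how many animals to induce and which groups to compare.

Group definitions will depend on how uniformly the thymus regrows. In aging mice given a pulse of β5t-driven Myc, only about a third respond, despite similar reporter labeling in the others, and analysis by genotype dilutes the benefit. That rate cannot be assumed for Foxn1 in rats, so uneven regrowth will be treated as a risk to check.

An unimmunized pilot will provide ultrasound volumes, thymic cell counts and epithelial transgene staining from induced rats and treated littermates. Enlargement will provisionally mean more than 1.5 times mean aged-control cellularity. We will establish scan settings and a volume cutoff for rats and record how often that cutoff misclassifies animals.

If nearly all pilot transgenics regrow, analysis will be by genotype. If similarly induced thymi divide into large and small, we will induce at least the required number of responders divided by the pilot response fraction, and classify each rat before immunization. Because regrowth is not randomized, its link to vaccine response will be reported as an association. Enlarged transgenics, unenlarged transgenics, aged littermates and young rats will then form four separate groups.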